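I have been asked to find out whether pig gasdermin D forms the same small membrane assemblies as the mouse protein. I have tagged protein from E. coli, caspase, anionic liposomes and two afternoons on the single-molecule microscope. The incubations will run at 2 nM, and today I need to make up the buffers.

Most people would start by adding 1 mM DTT to protect the cysteines. Yet that can keep nanomolar mouse gasdermin D from staying on membranes, leaving me to size only the leftovers. I will omit reductants, desalt both protein stocks and count spots per area before examining brightness. Labs disagree about this effect, and pig protein may differ, so I need a parallel DTT sample to check. E. coli protein can also arrive S-acylated, so I will run a hydroxylamine-dependent thiol capture before assuming those cysteines are free.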